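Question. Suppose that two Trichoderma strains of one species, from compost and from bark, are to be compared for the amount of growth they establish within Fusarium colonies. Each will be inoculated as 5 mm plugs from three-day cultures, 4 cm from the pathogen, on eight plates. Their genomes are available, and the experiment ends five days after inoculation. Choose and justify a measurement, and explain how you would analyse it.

Model answer. Unequal starting inoculum is the familiar risk, but plug size and culture age are matched.

The important feature is that the quantity sought is distributed through a volume. Inspecting the exterior of a volume reveals neither its interior nor how tightly it is filled, so samples that look alike may hold very different amounts.

Here the volume is the Fusarium colony. Trichoderma can penetrate it next to the agar, beneath the pathogen's own mycelium, and one strain may cover a given area more thickly than the other. Percentage overgrowth would omit both contributions, and could falsely suggest that the strains are equivalent. A plug or surface scrape could also miss uneven or buried growth.

The whole colony should therefore be harvested and its Trichoderma DNA counted. Take everything within the pathogen's outline, weigh it, freeze it, homogenize it and extract a weighed portion. Choose Trichoderma-specific primers for a target present once in each genome. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard, and obtain copies per reaction as N = 10^((Cq − a)/b). Copies per colony equal N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare log10 totals with plates as replicates, reporting a mean difference d as a 10^d-fold difference.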